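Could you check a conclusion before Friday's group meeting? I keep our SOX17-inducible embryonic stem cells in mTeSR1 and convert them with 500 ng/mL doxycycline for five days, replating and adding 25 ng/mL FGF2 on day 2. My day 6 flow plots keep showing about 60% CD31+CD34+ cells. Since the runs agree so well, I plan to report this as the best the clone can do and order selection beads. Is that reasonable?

Calling 60% the clone's ceiling could blame the cells for a limit set by their maintenance medium. Your runs all began in mTeSR1, so their agreement cannot rule that out. Before buying beads, passage some cells about three times in E8, which contains no albumin. Convert them beside your current stock, keeping doses and harvest day the same, and compare CD31/CD34 co-staining. You may gain roughly 30 percentage points, which more FGF2 would not deliver. That benefit is known from only one line, so let your paired cultures decide.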